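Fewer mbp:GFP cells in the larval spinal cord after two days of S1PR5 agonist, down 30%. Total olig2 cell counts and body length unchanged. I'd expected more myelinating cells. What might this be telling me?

My first reading is that differentiation is delayed, with cells staying as precursors or not yet switching on mbp. That is plausible because S1PR5 acts differently by stage: in rodent cultures, it restrains precursor migration and retracts immature processes, but supports mature cell survival. Sustained agonism might also desensitize the receptor, depending on the compound.

Next, the cells could be present but too dim to count. Selective death is also possible, since olig2 labels motor neurons and progenitors too, which could hide a small loss. Normal body length argues against general delay.

The quickest check is to reanalyze the existing images blind, measuring GFP per cell and counting dorsal and ventral cells separately. Fewer dorsal olig2 cells would suggest impaired migration, while uniformly dimmer GFP would suggest reduced expression.

Next time, I'd run vehicle and three doses, with about 15 larvae each across three clutches, then wash out and recount two days later. Normal Sox10 counts with fewer myrf-positive cells, followed by recovery, would support delay. Cleaved caspase-3 staining during the first day would help catch death. I'd also compare treatment at 2 to 4 and 4 to 6 dpf, since any benefit may come later, and measure sheaths, since cell number isn't myelin output.

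Before attributing this to S1PR5, I'd want the effect to disappear in receptor crispants, because mammalian selectivity may not hold in zebrafish.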